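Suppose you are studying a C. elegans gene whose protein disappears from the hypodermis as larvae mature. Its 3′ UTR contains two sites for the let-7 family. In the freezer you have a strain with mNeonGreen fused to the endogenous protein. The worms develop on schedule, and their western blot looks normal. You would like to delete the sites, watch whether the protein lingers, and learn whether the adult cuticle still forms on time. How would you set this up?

The decision that matters most comes before you pick up a needle. You must edit ordinary, untagged worms as well as the green ones. Developing on schedule shows that the fusion does enough for normal life, and the blot shows its abundance. Neither shows full activity. If each molecule is a little weak, an excess that would delay a wild-type worm may do nothing visible.

First, inject both strains to make identical edits, and keep both parents. You cannot realistically cross a tag away from an adjacent deletion.

Second, remove each site precisely, and then both, because they may cover for each other. Cutting out the entire UTR could also discard elements that promote expression.

Third, image the green lines at the same stage and in the same cells. Subtract background, then divide mutant by parent. That is your fold derepression. Use RT-qPCR to confirm similar mRNA changes in the two backgrounds.

Fourth, try 15°C, 20°C and 25°C before settling on scoring conditions, since severity can depend on temperature.

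Fifth, grade every line, perhaps recording adult alae as complete, gapped or absent. Draw your biological conclusion from the untagged worms. If the green mutants are equally derepressed but healthier, suspect the tag.

Sixth, measure a direct target in both parents. If your protein represses that target, a higher level in the green parent suggests a weakened fusion.

Seventh, retest any apparently dispensable site in worms lacking a parallel repressor, against that mutant alone. The combination may be lethal, so maintain it with a rescuing array and score offspring that lose the array.

Don't let that severe combination vouch for your tag, because enormous overexpression can carry even a weak protein past the threshold. We don't know how common masking is, or whether moving or shrinking the tag prevents it. Trust your green strain for phenotyping once a moderate allele behaves alike in both backgrounds.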